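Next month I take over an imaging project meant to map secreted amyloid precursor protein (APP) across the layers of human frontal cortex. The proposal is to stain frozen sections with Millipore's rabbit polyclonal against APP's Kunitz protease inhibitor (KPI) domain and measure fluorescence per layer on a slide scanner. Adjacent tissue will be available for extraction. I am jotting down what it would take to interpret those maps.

The scanner cannot sort proteins by size, and that worries me. On blots of human frontal cortex detergent extracts, this antibody recognizes both a 120 kDa band aligning with cleaved APP and an unidentified one near 100 kDa. I don't know whether the second protein stains in sections. If it does, a bright layer could reflect either.

My first task is to blot one or two extracts of the adjacent tissue. I will compare anti-KPI with antibodies specific to the cleaved forms, sAPPα and sAPPβ, using a second fluorescence channel for the mouse antibody and separately probed lanes for the rabbit one. Only their upper bands count as matches, since their lower bands lack KPI.

I will record the aligned band as pooled KPI-containing APP and measure any unmatched band separately. Those blot values cannot tell me how to divide up a pixel.

Even perfect alignment would not make this a secretion map, because full-length APP can carry KPI too. I will label the images as anti-KPI immunoreactivity and take my APP quantities from the aligned band.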